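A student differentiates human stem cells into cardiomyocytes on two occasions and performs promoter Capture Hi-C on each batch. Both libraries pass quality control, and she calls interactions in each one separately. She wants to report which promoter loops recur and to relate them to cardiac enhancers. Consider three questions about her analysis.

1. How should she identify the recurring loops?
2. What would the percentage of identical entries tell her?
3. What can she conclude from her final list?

1. She should match calls within a tolerance, typically 20 kb, chosen from the distances between nearest same-bait calls across batches. This raises agreement because sparse sampling often displaces peaks by several fragments.
2. It would understate reproducibility and depend heavily on her caller. Good replicates share under 10% with ChiCMaxima and about half with GOTHiC, whose loops are not necessarily better.
3. She can identify recurring contact regions, but not individual enhancers. Evidence across labs is mixed, so she should verify shared peaks by overlaying normalized, smoothed bait profiles.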